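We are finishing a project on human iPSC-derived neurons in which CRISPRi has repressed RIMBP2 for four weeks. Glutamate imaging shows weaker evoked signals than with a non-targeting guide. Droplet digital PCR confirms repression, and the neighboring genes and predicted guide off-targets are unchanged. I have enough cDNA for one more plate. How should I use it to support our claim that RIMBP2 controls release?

Spend the plate on UNC13A, RIMS1, CACNA1A and CACNA1B. Even a perfectly specific guide cannot guarantee that only one gene changes. In fly motor neurons, sustained Rbp knockdown can cost about half the unc-13 transcript and lower other partners. Whether human neurons do likewise needs testing.

Normalize copies to stable references and calculate knockdown-to-control ratios, with confidence intervals, across independent differentiations. A wide interval leaves the question open. Stain synapses for anything that falls, and present the phenotype as a multigene effect until restoring that partner separates the contributions.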